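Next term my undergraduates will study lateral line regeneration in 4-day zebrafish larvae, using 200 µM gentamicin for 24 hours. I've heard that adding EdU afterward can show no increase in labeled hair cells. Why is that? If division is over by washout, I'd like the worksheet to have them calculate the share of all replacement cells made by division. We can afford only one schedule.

The cause is unknown, and the warning itself comes from bench experience. Precursors might finish copying their DNA before washout, or later divisions might be obscured by normal growth or too brief a chase. Your worksheet therefore cannot assume that unlabeled cells arose without division, so drop that calculation.

Give 500 µM EdU with the gentamicin, followed by 48 hours in plain medium, which does reveal an increase over EdU-only siblings. Have students report "hair cells derived from precursors labeled during exposure," and measure regrowth from total counts at washout and after recovery.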